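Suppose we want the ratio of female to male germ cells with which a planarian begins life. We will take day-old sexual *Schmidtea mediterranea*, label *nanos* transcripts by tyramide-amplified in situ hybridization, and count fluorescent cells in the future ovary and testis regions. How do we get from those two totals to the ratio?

Each total is N = D + U, where D cells also show the germ cell and neoblast marker *piwi-1* and U cells do not. Around future testes, N = D. Around future ovaries, U is about 0.6N, giving N ≈ 2.5D. The raw ratio is therefore about 2.5 times the double-positive ratio, and my bet is that the U cells aren't germline.

So costain age-matched hatchlings, confirming *piwi-1* in equally deep neoblasts. Skip *klf4l*, which misses nearly half of female D. If U is large, I'd first try female D divided by male N, reporting U separately.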